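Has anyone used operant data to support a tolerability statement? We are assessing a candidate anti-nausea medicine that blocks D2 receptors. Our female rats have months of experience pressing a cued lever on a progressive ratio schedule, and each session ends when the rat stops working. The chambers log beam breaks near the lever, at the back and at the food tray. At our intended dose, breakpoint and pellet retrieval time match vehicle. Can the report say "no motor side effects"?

Convert the beam counts to breaks per minute and compare drug with vehicle within each rat before making that claim. Use each session's actual duration, analyse the lever, back and tray zones separately, and give a confidence interval for each difference. The vehicle sessions should be those run alongside this compound.

Retrieval time seems like an independent motor control, but running to the tray is as well rehearsed as pressing the lever. Both may remain normal under D2 blockade while the rat moves around considerably less between those actions.

If rates decline in every zone, report possible general motor suppression with preserved operant performance. A decline only near the lever is more suggestive of altered engagement. If the intervals exclude meaningful declines, say that neither activity nor performance was appreciably reduced at this dose and delay.

Support for this pattern is limited and may not carry over from touchscreen mice to rats on levers, so confirm your reading in an open field. Lower activity would not by itself prove that your compound reached the brain.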